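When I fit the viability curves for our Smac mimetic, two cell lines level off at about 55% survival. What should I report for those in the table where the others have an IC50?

Report the IC50 as "not reached" or "> X µM", where X is your highest tested concentration. Those lines never fall to 50% survival, so they have no absolute IC50. Any value your software gives is probably the midpoint of the partial response, which would make them look misleadingly sensitive.

I'd give these for every line, with variation across independent experiments:

1. Give the absolute IC50 wherever the curve crosses 50%.
2. Add the maximum inhibition (Emax), which is about 45% for these two.
3. Include the relative EC50 from a four-parameter fit with the bottom unconstrained. For these two, that is the concentration giving about 78% survival.

A footnote could read, "Viability plateaued at approximately 55% of vehicle; 50% inhibition was not reached at up to X µM." If you need one number to rank all the lines, use area under the curve over the same concentration range.

Plateaus are common with Smac mimetics, since killing often depends on how much TNF the cells make. If yours is an ATP or other metabolic assay, 55% could mean either slower growth or partial killing, so label it "viability relative to vehicle" unless you've confirmed death with a stain.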